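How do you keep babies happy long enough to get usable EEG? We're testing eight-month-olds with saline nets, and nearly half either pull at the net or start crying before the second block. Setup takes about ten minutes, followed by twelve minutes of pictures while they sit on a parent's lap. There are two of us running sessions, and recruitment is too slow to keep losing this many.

I'd shorten both the setup and the task, since 22 minutes uses up most eight-month-olds' patience. Aim for under five minutes from net on to first picture. Do consent, head measurement and soaking beforehand, use warm saline, and blot the net so it doesn't drip into their eyes. Limit impedance adjustments to a couple of minutes.

Have one person apply the net while the other entertains from the front with bubbles or a novel toy. Give the baby something to hold before the net appears, route the cable behind them, and ask the parent to gently intercept hands. The entertainer can then stay nearby during recording.

Aim for six to eight minutes of pictures in blocks of about two minutes, with conditions interleaved so that an early stop still gives usable data. Present trials only when the baby is looking, and use brief animations with sound to win them back. Pause at the first squirm, because recovery from crying is much harder. If a cuddle or feed doesn't help, stop and offer another visit.

Book sessions just after a nap and feed, and note when each baby starts fussing. Trouble at application points to fit or temperature, while later trouble suggests boredom. Check the sessions you've already lost, too: many infant ERP studies accept around ten clean trials per condition, depending on the component.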